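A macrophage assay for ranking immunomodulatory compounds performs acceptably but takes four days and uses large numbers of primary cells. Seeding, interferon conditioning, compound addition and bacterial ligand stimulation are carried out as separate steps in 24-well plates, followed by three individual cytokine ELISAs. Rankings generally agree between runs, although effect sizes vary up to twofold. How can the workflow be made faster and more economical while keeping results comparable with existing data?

Move to 96-well plates and replace the three ELISAs with one multiplex assay, keeping the biological timings unchanged at first.

- Keep cells per square centimetre and medium depth constant, which cuts cell use about sixfold. Fill edge wells with PBS.
- Use cryopreserved cells from a few qualified donors and single lots of interferon and ligand to reduce variation.
- Normalise to vehicle and a reference compound on every plate.
- Check historical data, since one cytokine may reproduce the ranking more cheaply than a multiplex.

Bridge the formats using 8 to 12 compounds spanning your activity range, on the same cells in three runs. Accept the change if agreement matches that between your existing runs. Then test shorter conditioning or combined additions individually, as these could save a day but are likeliest to alter rankings. With type I interferon, keep the lead time fixed unless a shorter one passes bridging, since hours of pretreatment may raise cytokines such as IL-12p40 that simultaneous addition suppresses.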